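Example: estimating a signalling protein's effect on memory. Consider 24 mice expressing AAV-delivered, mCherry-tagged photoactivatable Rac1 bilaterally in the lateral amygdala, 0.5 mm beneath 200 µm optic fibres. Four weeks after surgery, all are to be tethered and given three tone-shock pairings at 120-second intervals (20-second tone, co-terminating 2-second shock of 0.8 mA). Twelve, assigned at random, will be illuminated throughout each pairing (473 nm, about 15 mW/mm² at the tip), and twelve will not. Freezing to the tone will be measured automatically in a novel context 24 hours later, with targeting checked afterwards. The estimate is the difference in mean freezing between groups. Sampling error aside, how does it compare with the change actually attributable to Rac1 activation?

A transduced amygdala neuron spends four weeks making Rac1 caged by a light-sensitive LOV domain. Any activity leaking in the dark, like the surgery and tethering, is shared by both groups and sets their common baseline. On training day, the neuron receives tone and shock input three times, accompanied in one group by 20 seconds of blue light.

Since only that group is illuminated, any effect of light itself enters the estimate. A 200 µm fibre has an area of about 0.031 mm², so 15 mW/mm² amounts to only about 0.5 mW. Warming sufficient to alter firing appreciably generally takes several milliwatts or more of sustained light. Here the neuron, half a millimetre away, should warm by roughly a tenth of a degree or less and cool between pairings. That is smaller than ordinary fluctuations in brain temperature, and one minute of such light is also unlikely to cause photochemical damage. Stray light could serve as a visual cue, but a faint glow should compete little with the tone. Illuminated mice expressing a light-insensitive variant would test these effects directly, although little difference is expected.

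The opposite concern is whether Rac1 is active when it matters. Scattering and spreading leave very roughly 1 mW/mm² at the target, which should suffice for a LOV domain over many seconds. Rac1 is uncaged during the tone, is active when the shock arrives at 18 seconds, and returns to its caged state over tens of seconds, before the next pairing reactivates it. At testing 24 hours later, it has long been back at baseline, so freezing reflects its earlier influence on memory formation.

The difference in mean freezing should therefore approximately equal the change attributable to photoactivating Rac1 during training, with no material bias in either direction.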